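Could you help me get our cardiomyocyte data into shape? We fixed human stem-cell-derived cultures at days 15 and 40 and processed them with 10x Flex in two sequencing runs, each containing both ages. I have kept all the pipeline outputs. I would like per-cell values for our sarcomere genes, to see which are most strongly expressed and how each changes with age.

Look underneath the gene totals first. Probes targeting one transcript can span over two orders of magnitude, so some totals will reflect a single probe and others three. That matters most when you compare different genes.

1. Extract real cells from the raw probe-by-barcode matrices and pool both ages.
2. Find each probe's mean, including cells with no counts, and express it as a fraction of the highest mean for its gene.
3. Plot those fractions and exclude probes below 0.2, trying 0.1 and 0.3 as well. Losing around a third would be unsurprising, but it is not a target. Distrust fractions for faint genes.
4. Apply one retained list to both runs, because separate lists can create a batch effect.
5. Within each cell, divide the gene's retained counts by its number of retained probes, then normalize.
6. Verify that the dominant sarcomere probes light up cardiomyocytes.

Compare the outcome with ordinary sums, as this procedure has no demonstrated accuracy advantage. For one gene's change with age, constant probe efficiency largely cancels, so sums are usually adequate. Keep them for any model requiring integers.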